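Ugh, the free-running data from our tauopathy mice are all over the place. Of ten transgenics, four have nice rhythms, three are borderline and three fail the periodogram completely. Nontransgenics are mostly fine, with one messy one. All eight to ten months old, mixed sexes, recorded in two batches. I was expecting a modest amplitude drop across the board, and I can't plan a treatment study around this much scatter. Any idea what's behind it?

My best bet is that your mice are at different disease stages. Tau burden varies widely at a given age, and in PS19, for example, eight to ten months spans the onset of weakness, often earlier in males. If you used wheels, poor running alone could fail the periodogram.

Plot each mouse's amplitude against daily counts, marked by sex, age and batch, then work through these:

- If the failures barely run, check weight, clasping and gait, and rerecord with infrared sensors or temperature telemetry. A surviving rhythm points to a motor or motivation problem.
- If they are active but fragmented, see whether phospho-tau burden tracks amplitude. If so, the scatter is real, and a younger cohort with a two to four week age spread should help.
- If they cluster by batch or cabinet, particularly with the messy control, check wheels, sensors and light leaks.
- If they cluster by litter, check transgene copy number and background, and change breeders if needed.

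For the treatment study, I'd start at around five to six months, record a two-week baseline in darkness and randomize within sex and batch by baseline amplitude. Analyze amplitude continuously, with baseline as a covariate, since pass/fail scoring exaggerates differences near threshold. Recording a small pilot group twice will give you the within-mouse variability needed to size the study.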